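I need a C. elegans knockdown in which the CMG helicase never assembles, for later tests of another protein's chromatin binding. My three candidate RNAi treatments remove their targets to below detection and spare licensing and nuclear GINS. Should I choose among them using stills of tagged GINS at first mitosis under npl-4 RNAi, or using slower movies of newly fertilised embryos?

Weak knockdown is the usual concern, but your targets are undetectable. My concern is inferring "never" from a late observation, because things can appear and be removed before you look. Small clots injected into a rat's brain circulation block vessels, yet can be gone by the next day.

Your stills have that blind spot. Depleting the activator SLD-2 leaves little mitotic CMG despite earlier GINS recruitment, perhaps because idle helicase is unstable. You could choose such a background and wrongly declare your protein's binding independent of CMG.

Make the movies, without npl-4 RNAi, since mitotic loss doesn't prove failed assembly. Follow histone and GINS in the female pronucleus from the end of meiosis II. Either defect delays decondensation. Reject treatments where GINS persists on the condensed chromosomes, which suggests failed activation, and choose one where it stays absent, matching a cdc-45 RNAi control.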